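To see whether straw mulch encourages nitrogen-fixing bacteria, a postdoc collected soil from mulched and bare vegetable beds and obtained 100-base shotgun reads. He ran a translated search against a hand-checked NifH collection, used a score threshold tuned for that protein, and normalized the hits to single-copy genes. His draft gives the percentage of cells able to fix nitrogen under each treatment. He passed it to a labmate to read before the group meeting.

Count nifD and nifK as well, and hold back the percentages until all three genes agree in abundance, taxonomy and response to mulch. Checking the references establishes that they are real NifH proteins, but a read encoding about 33 amino acids could still come from another enzyme. Where fixers are rare, that background could inflate the estimate by an order of magnitude and flatten or reverse the treatment effect.

1. Confirm in reference genomes that the three genes occur together, and record their mean copies per carrier.

2. Search for each separately. Calculate prevalence as (hits ÷ gene length ÷ mean copies) divided by the average of (hits ÷ gene length) for several universal single-copy genes.

3. Compare the three values within every soil sample. Their ratios should be close to one, with counting error and the spread of the single-copy genes setting a rough tolerance.

4. Tabulate best-hit lineages for each gene in mulched and bare beds. Distrust a group that supplies plenty of nifH but no nifK, and recalculate from lineages found for every subunit.

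5. Trace any surplus. Raise the identity threshold, search the doubtful reads against a general protein database, look for reads stacked on one part of a reference, and examine neighboring genes in any assemblies. A correction that works will draw the estimates together.

6. Test the mulch effect gene by gene. Two out of three is not enough, because two genes may draw hits from the same suspect lineages.

7. If a gap persists, show every estimate and lean provisionally on the lower ones with credible taxonomy.

Do not assume that nifH will be the outlier. Disagreement alone does not prove false matching, and thin references could undercount a partner. If the meeting comes first, label the present figure a possible overestimate of the genetic potential for fixation.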